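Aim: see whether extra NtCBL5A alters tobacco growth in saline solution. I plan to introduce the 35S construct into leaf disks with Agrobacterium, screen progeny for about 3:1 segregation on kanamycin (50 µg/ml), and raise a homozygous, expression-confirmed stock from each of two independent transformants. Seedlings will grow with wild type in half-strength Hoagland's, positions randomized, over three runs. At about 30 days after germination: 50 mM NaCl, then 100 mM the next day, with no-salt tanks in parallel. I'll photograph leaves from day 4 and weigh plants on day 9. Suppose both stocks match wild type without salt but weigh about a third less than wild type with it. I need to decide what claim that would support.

Let's put rough numbers on the treatment. Each 50 mM step lowers water potential by about 0.23 MPa. Could we just be weighing wilted plants? Osmotic adjustment to steps that size takes hours to a day or two, so by day 9 we are seeing a sustained response. There is also time for growth to diverge: ending a third lighter requires a relative growth rate lower by about 0.045 per day, against perhaps 0.15 to 0.2 for young tobacco.

Could nutrients run short? We start with roughly 3 mM potassium and 2 mM calcium, which is adequate. Depletion should hit the faster-growing no-salt tanks first, yet the genotypes match there. Sodium will compete with both ions, but that is part of salt stress, and wild type faces it too.

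Could insertion damage or tissue culture explain it? We would need two independent transformants to acquire the same salt-dependent defect by chance, which is unlikely.

We can therefore claim that constitutive NtCBL5A overexpression makes tobacco more sensitive to 100 mM NaCl in hydroponics, lowering weight by about a third relative to wild type, with no detectable penalty without salt. Whether the cause is ionic or osmotic, and what the native gene normally does, remain separate questions.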